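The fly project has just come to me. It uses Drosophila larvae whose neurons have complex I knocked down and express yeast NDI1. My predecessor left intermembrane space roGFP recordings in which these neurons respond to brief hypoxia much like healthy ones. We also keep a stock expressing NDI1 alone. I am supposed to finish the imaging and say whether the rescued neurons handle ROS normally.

The usual course would be to collect more of the same traces and call the match a full rescue, but that probe cannot tell me where the oxidant came from. NDI1 sits on the matrix side of the inner membrane. Despite its reputation for lowering ROS, it may leak electrons there when scarce oxygen leaves ubiquinone reduced. In mouse glomus cells, it switches the matrix response from a decrease to an increase while the intermembrane response looks ordinary.

My priority is therefore to cross in matrix-targeted roGFP, making sure no other GFP comes along. I need healthy and knockdown neurons, each with and without NDI1. The NDI1-only stock counts as an experimental group, since the enzyme can dominate even with complex I intact.

I will image continuously, subtract background, and calculate how F400/F484 changes from baseline to the end of hypoxia. After recovery, I will test the sensor with 0.1 mM hydrogen peroxide.

I cannot assume that fly neurons behave like specialized oxygen sensors, so pilot recordings must settle the direction. If the matrix oxidizes reversibly only with NDI1, I will report that the rescue changes where ROS appears.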